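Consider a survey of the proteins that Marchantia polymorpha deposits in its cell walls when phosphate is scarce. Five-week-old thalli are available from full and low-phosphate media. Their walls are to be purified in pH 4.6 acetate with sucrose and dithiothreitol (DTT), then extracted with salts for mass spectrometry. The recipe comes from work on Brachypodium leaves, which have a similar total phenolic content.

Total phenolic content does not predict whether a wall preparation will brown. Mature Marchantia can turn nearly black where Brachypodium stays clean, probably because its abundant oxidases act on phenolics retained in the walls. The products attach to proteins and hinder identification, and DTT alone does not stop them forming. Before breaking any tissue, supply the buffer with 10 mM tris(2-carboxyethyl)phosphine (TCEP), which remains active in acid, alongside 20 mM DTT and about 1% polyvinylpolypyrrolidone. Then restore the pH to 4.6. Prevention is essential, since gel filtration will not remove the color later.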